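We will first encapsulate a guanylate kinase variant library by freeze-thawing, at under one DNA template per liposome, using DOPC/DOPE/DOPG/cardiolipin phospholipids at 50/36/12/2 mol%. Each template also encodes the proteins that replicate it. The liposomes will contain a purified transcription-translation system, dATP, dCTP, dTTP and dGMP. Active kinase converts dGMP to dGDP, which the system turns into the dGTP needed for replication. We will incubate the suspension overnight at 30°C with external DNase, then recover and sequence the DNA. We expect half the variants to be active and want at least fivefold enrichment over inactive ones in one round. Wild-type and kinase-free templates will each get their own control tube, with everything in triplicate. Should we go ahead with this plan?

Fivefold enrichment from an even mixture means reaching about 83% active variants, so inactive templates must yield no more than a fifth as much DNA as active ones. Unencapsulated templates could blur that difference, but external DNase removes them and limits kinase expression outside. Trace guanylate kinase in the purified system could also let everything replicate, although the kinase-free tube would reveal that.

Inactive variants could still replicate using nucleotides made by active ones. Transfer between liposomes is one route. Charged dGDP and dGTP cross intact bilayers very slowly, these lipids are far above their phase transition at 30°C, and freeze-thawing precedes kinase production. Still, slow passage through a perfect bilayer says little about a whole night in vesicles that may have defects. Would the controls notice an exchange? They would not, since producers and nonproducers never occupy the same tube.

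Here deduction runs out and experimental findings have to take over. With this phospholipid blend, inactive templates often replicate appreciably when active liposomes are nearby, apparently because nucleotides escape despite their charge. Lowering the DNA concentration reduces shared occupancy but does not seal the membrane. Including about 30 mol% cholesterol improves selectivity, although the evidence is limited and the optimum unknown.

I would postpone the selection and add 30 mol% cholesterol, scaling the four phospholipids down proportionally. Test it by making wild-type and kinase-free liposomes separately, combining equal amounts once freeze-thawing is finished, and measuring each template by qPCR against its unmixed control. If the mixture gives at least fivefold enrichment with enough recoverable DNA, run the library at well below one template per liposome. Improvement is likely, but a second round may still be needed.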